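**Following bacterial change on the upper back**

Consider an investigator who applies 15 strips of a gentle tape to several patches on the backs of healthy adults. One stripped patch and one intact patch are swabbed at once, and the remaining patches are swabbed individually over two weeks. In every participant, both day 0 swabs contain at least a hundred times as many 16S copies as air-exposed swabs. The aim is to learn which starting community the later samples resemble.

The freshly stripped patch is a suitable deep baseline here. Such a sample becomes misleading when tape removes nearly all the bacteria, leaving contaminants to dominate the sequences. That happens at about 15 strips on the upper buttock, where the reference must be taken at about 10. In this case, however, the stripped skin yields far more bacterial DNA than the blanks. The measured load settles the matter, and no shallower reference is needed.

Proceed with the ordinary analysis. For each later swab, compute weighted UniFrac distances to the same participant's intact and freshly stripped samples. Plot and report both series, because the surface comparison alone can understate recovery when the community moves toward the deeper composition. Avoid pooling baselines across participants, whose differences usually exceed those between layers.

Findings on depth and recolonization are limited and differ among laboratories. Repeat the qPCR comparison with blanks whenever the tape, pressure or body site changes.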